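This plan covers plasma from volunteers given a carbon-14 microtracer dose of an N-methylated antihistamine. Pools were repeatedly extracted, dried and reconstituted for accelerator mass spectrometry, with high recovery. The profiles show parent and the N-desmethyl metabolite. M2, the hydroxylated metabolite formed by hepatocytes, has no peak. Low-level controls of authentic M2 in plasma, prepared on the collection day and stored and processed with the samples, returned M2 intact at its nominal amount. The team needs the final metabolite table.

The profiles will be interpreted in the usual way. A missing peak can mislead when a fragile metabolite decomposes during lengthy preparation, for example when an N-hydroxymethyl compound becomes the expected N-desmethyl product. Total label recovery cannot expose that change, and minimally processed plasma must then be examined by LC-MS. Here, however, M2 itself went through the same storage and preparation in plasma and survived. Its missing peak therefore supports a level below the detection limit, and no additional fresh-plasma comparison is needed for M2.

1. We will assign peaks by retention time against standards and confirm their identities by fragmentation.
2. We will divide the background-corrected carbon-14 in each peak by the total in the profile to obtain its relative abundance, and report recovery alongside it.
3. We will state the detection limit for the fractions in which authentic M2 elutes.
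4. We will list M2 as below that limit in pooled plasma over the sampled interval.

The N-desmethyl metabolite will be reported at its measured abundance, with no allowance for M2 breakdown.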